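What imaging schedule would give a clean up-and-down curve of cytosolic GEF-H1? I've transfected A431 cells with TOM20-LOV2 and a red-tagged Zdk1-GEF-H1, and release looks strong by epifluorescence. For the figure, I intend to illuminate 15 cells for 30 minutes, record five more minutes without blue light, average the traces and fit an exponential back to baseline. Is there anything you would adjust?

Best answer: Change the anchor first. Unmodified TOM20-LOV2 tends to form aggregates and can retrieve this cargo poorly, even though release looks normal and LOV2 resets in tens of seconds. Put moxBFP between TOM20 and LOV2, with a coiled-coil linker on each side. Image that tag last, since exciting it activates LOV2.

Next, record at least 30 cells. With long exposures, the better anchor may still recover in only about half.

Keep the light dim and extend the recovery. Start with about 3 µW near 427 nm for 30 minutes, three decreasing steps over 10 minutes, and 33 minutes of darkness, calibrating power against release.

For each cell, track the minimum intensity in a region clear of the nucleus and dense mitochondria. Correct for bleaching and calculate R = (F_lit − F_end)/(F_lit − F_base), using the fully released, final and pre-light values. Look for R near one, cargo back on mitochondria, and any aggregates. Fit cells individually with plateau and rate free, and report how many failed. Averaging everything would make mixed outcomes resemble uniform partial recovery.

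The redesign's benefit hasn't been quantified, so run a pilot.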